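In the cochlea of six-day-old Myo7a::Actin-GFP mice, the widely used Myo7a promoter drives clear expression in inner hair cells but misses most outer hair cells (OHCs). OHC expression is weak at the cochlear apex, occasional in the middle turn and essentially absent at the base. MYO7A antibodies label hair cells in every turn, so choosing the promoter on that basis would leave basal OHCs without your transgene.

The likely explanation is that the promoter follows only the canonical form of MYO7A, while basal OHCs make another form from a different transcription start. Alternatively, they may process the same transcript differently, with the transgene failing for a separate reason, such as a missing enhancer. Either way, the mouse's own canonical protein declines in OHCs from apex to base, even at day 30. A tag inserted at the canonical start codon shows this same gradient.

Versions of this promoter also give weak or inconsistent OHC expression in other transgenic and viral constructs. Its pattern in adult mice isn't established, so check before relying on it there. Also check human MYO7A promoters, and Cre recombinase inserted at the canonical start codon.

The standard promoter remains reasonable when only neonatal inner hair cells must express and some OHC expression is acceptable. Antibodies against a shared region of MYO7A remain good general hair cell markers.

To check your construct, image a few cochleae at the experimental age with fixed settings, counterstaining for the hair cell marker MYO6. Count the fraction of positive inner and outer hair cells separately in the apical, middle and basal turns. If you need intensities, one workable approach is to divide the transgene signal by MYO6 staining, which is steady along the neonatal cochlea. For a viral vector, first confirm that a ubiquitous promoter in the same capsid labels your target OHCs, because poor delivery also leaves cells dark. If it does not, fix delivery first.

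If the OHCs you need express enough, keep the promoter. If both cell types are dim, troubleshoot the construct and detection. If inner hair cells are bright but those OHCs are too dim, try another driver. A first option in mice is the ubiquitous CAG promoter, a loxP-flanked stop cassette, your coding sequence and a polyadenylation signal, combined with Atoh1-Cre or Gfi1-Cre. Pou4f3 or Myo15 regulatory elements are candidates for direct expression. These replacements are not established as better, so score them the same way, and check onset, expression in other cells and effects on hearing. Adopt one only if it covers your target OHCs at the age you need.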